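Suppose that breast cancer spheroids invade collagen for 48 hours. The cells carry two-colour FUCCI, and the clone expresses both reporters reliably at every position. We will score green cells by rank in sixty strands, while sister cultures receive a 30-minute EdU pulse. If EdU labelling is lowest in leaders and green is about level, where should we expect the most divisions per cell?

Reporter silencing is the usual worry, but this clone's reliable expression disposes of it. The real difficulty is that one colour covers two distinguishable populations. When populations are summed, a strong trend in one is weakened or erased by the other. Thus a kinase can remodel the few protein complexes that it binds while a measurement of all the complexes shows nothing.

Here green adds S to G2. If S falls toward the tip while the sum holds level, the remainder must rise. Reading either assay alone would shortchange the leaders.

In invading strands, cells can replicate at the rear and drift forward in G2, so the leaders may well divide most often. Whether they do depends on the S gradient, drift speed and G2 duration. Findings differ between laboratories, so test the prediction.

Identify G2 by cytoplasmic cyclin B1 without phospho-histone H3, and divide its frequency by the EdU frequency at each rank. A tipward rise suggests drift. Next, vary the pulse from 15 to 120 minutes and fix at once. Newly arrived, EdU-positive G2 cells should resemble the S profile, with older, negative ones farther forward. Finally, count divisions per cell-hour in live strands.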